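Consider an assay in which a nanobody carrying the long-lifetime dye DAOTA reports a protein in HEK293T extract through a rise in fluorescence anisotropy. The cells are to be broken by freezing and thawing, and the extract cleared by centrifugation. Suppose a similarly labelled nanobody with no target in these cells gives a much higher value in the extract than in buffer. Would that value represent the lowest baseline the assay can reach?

Anisotropy reflects how little a probe rotates before emitting: r = r0/(1 + τ/θ), with limiting anisotropy r0, lifetime τ and rotational correlation time θ. Anything slowing rotation therefore raises r, even without target. Spinning leaves dissolved material behind, and here DNA and RNA probably cause the excess.

That baseline can be lowered. Incubate magnesium-containing lysate with UltraNuclease (2 µL per 10^7 cells) for 1.5 hours at 37 °C before spinning. Include iced and enzyme-free warm controls, since incubation alone may contribute. Then derive the detection limit from equally concentrated, treated, target-free lysate.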